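Fruit fly larvae that stay on yeast laced with *Erwinia carotovora* seem indifferent to the bacterium. Yet move the test from plain agar to nutrient agar and they soon leave. The bacteria probably need fresh nutrients to make their repellent, and yeast alone won't do.

Likewise, retinal pigment cells in fuel-free buffer seem to ignore red light. Given pyruvate, they respond with a rise in nitric oxide signal, possibly because it feeds respiration. In both cases, sparse surroundings make a capable system look unresponsive.

**Exercise**

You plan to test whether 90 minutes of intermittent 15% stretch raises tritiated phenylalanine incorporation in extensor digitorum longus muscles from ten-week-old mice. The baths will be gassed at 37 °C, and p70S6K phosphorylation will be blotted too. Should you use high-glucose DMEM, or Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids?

**Solution**

One option asks living tissue to raise its output on a shortened list of nutrients. Output can be capped by whichever supply runs short, however plentiful the others are. The buffer corresponds to the plain agar and the fuel-free saline, and extra protein to the repellent and the light response. Incorporation could therefore read low, and stretch be judged ineffective.

Choose DMEM. In this supplemented buffer, stretch can activate mTOR signalling with no detectable gain in synthesis, whereas both rise in DMEM. A good blot therefore cannot vouch for the bath. Unlike the retinal cells, the muscle has no known single-ingredient fix, so use the whole medium. Preincubate for 30 minutes, renew the DMEM every 30 minutes, and confirm in a pilot that incorporation itself rises.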